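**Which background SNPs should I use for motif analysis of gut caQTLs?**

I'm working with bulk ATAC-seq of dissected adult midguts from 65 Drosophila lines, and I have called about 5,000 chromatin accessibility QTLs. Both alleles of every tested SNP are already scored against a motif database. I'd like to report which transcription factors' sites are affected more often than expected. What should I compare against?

**Best answer**

Use a different background for each cell type. Midguts contain enterocytes, enteroendocrine cells and progenitors, and a single overall test dilutes any factor specific to one of them with irrelevant caQTLs and nonfunctional matches.

Borrow an adult midgut single-cell ATAC dataset, which can come from unrelated flies, and derive accessible region sets for each cell type, plus a shared set. For each set, **keep only the caQTLs and the tested, non-associated SNPs that fall inside it**. If you subset the caQTLs alone, ordinary differences in motif content will pass for genetic signal.

Flag SNPs whose allele scores differ by more than 2, checking nearby cutoffs too. Run Fisher's exact test on flagged counts in caQTLs versus controls, adjust over all motif and set pairs, and group redundant motifs. Don't discard hits for having only a few dozen caQTLs.

Run the overall test alongside to catch gut-wide factors and measure your gain, which hasn't been established across tissues. Then see whether each hit's regions are open in cells expressing a plausible factor. It remains a candidate until you have binding or perturbation evidence.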